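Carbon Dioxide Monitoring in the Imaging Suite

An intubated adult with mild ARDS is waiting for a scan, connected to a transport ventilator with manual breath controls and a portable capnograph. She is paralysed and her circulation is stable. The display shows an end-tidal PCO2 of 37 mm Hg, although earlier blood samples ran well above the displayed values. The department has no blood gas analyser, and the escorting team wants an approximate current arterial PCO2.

Ordinary breaths understate arterial PCO2, but the shortfall is not a fixed dead-space dilution. Given time, alveolar gas probably mixes and approaches venous PCO2, while slow units empty.

If the patient can tolerate it, hold end-inspiration for 10 seconds, allow a 4-second expiration, and read PCO2 as that first exhalation ends. Then restore the settings. Add no dead-space correction, because this value already averages 1–2 mm Hg above arterial, with a standard deviation near 3. Supporting evidence is limited, so check unfamiliar equipment against blood gases, and rely on blood whenever tight control matters.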